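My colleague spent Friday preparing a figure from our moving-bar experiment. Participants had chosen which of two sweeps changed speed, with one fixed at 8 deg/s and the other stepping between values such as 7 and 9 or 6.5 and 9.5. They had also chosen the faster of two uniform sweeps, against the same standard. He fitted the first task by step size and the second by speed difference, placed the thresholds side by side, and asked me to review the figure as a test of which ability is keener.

Responses like these can come from simply noticing which sweep finishes faster. For a step from 7 to 9, that means telling 9 from 8, although his axis records a difference of 2. His figure would therefore make equally sensitive participants look twice as poor, or about 1.4 times if they compared the changes within sweeps.

He should refit using (finishing speed − 8)/8 and show that beside (test speed − 8)/8 at matched accuracy. Step size can stay in a labelled second panel, but a gap confined to that panel would not demonstrate poorer sensitivity.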